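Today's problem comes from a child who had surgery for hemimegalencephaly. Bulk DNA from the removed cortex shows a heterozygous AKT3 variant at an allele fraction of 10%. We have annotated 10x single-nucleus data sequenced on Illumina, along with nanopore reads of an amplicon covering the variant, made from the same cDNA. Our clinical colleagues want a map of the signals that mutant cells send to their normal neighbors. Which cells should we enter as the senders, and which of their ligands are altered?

The usual approach is to match each long read to a cell barcode, take a consensus and pass the labels to the signaling software. Its flaw is that it can label far too many nuclei mutant, giving you senders that never carried the variant. Chimeras and barcode or UMI errors may be responsible, although that explanation is untested.

So ask for separate evidence that each molecule existed. From the Illumina alignments, list the barcode and UMI pairs assigned to AKT3 in retained nuclei. Long reads that span the variant and match a barcode form your permissive set. Those that also match a listed UMI form your strict set. Genotype the two separately, building a quality-weighted consensus per UMI and then combining UMIs per nucleus, preferably with a Bayesian genotyper.

Now do some arithmetic. The mutant share of genotyped nuclei should be near 2 × VAF × mean(1 − 0.5^n), where VAF is the bulk allele fraction and n counts a nucleus's molecules. Here that means 10% to 20%. Sampling and capture can shift it, but a severalfold excess in either set suggests artifacts. If you see that, or calls in independently verified negative cells, raise your read and UMI thresholds and look again.

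Inspect lineages you expect to be negative, such as endothelium, assuming the mutation arose after the germ layers separated. Be careful with microglia, because labs disagree about whether they carry the variant in cortical dysplasia. If mutant microglia survive strict calling, test DNA, ideally in single nuclei, before removing them.

Here is the decision that shapes your map: only strict calls may nominate sender types. Leave thinly genotyped types unresolved, since fewer calls alone can make a lineage look clean, and the strict error rate is unknown. Because strict matching discards real molecules, use permissive calls to compare ligands between mutant and reference-only nuclei within those types. Remember that reference-only neighbors include missed mutants. Check that strict calls give the same effect directions, and confirm key ligands by joint DNA and RNA profiling if you can.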